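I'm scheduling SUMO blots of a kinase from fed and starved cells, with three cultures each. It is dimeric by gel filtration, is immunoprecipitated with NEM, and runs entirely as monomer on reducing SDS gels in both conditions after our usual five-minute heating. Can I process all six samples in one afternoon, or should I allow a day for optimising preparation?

Whenever a protein has a partner, I ask whether the antibody can get past it, since covered targets look scarce. HIV capsids in the nucleus, for instance, stain weakly because a host protein coats them. A kinase dimer that survives SDS can similarly hide SUMO until lengthy incubation in 2× loading buffer separates it.

That requires the subunits to remain together in the gel. Yours pair under native conditions, but your ordinary heating already separates them, leaving no dimer to conceal anything. Book the one afternoon, heat for five minutes as usual, and run all six together, probing for SUMO and total kinase.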